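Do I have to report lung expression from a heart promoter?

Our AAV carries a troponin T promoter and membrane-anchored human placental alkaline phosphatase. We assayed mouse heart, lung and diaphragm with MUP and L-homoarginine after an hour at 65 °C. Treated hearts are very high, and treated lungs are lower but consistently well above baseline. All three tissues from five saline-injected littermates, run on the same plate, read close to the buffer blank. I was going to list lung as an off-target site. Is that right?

Yes, go ahead and list it. This assay misleads when an organ's own phosphatase activity survives the heat and inhibitor. That can happen in mouse kidney, and it shows up as high readings in animals that never received vector. Your signal is in lung, and your saline lungs read low under identical conditions, so endogenous activity does not explain it.

The ordinary analysis is all you need. Turn the slopes into enzyme amounts using your placental phosphatase standards, express them per milligram of protein, and report the treated lung mean minus the saline lung mean with its confidence interval. Do the same for heart and diaphragm so that readers can judge the relative levels.

You can then describe expression as strongest in heart, with lower activity in lung. State the capsid, route and dose alongside that conclusion, because changing delivery changes which tissues receive vector and can alter how specific a promoter appears.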